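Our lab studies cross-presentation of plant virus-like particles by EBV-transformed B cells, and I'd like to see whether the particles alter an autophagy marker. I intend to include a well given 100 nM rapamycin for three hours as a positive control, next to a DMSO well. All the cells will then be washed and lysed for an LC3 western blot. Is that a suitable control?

Yes, that treatment works as an LC3 positive control in these cells. Rapamycin causes trouble when treated B cells are washed and then used to stimulate T cells: IFN-γ drops even with peptide that requires no processing, so any claim about processing needs a matched peptide comparison. Your cells go straight into lysis buffer, and you measure the marker in the B cells themselves. There is no T-cell response to suppress, and a peptide arm would add nothing. Run the blot with rapamycin and DMSO as planned.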